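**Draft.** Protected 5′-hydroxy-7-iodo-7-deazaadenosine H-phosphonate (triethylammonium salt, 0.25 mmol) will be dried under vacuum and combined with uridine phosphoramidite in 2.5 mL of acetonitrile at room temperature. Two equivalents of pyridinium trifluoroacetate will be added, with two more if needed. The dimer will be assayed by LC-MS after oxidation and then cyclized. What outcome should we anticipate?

**Comments.** The customary deprotection has been dropped as unnecessary. Any unadvertised benefit goes with it, including an effect on solubility, and extra catalyst can't be relied on to replace that.

This salt dissolves poorly in acetonitrile, so anticipate weak coupling, of uncertain extent. Neither the second portion of activator nor ethylthiotetrazole will rescue it. Retain the acid and pyridine treatment although DMT is absent, since it improves dissolution and probably supplies its own activator.

1. Confirm acid tolerance, then stir the salt for 10 minutes in 3 mL of dichloromethane with 45 µL of water and 3 mL of 6% dichloroacetic acid in dichloromethane.
2. Add 0.36 mL of pyridine and evaporate. Co-evaporate three times with dry acetonitrile, without washing.
3. Check that the residue dissolves in about 0.6 mL of acetonitrile.
4. Add 1.3 equivalents of amidite, making 2.5 mL, and couple for 10 minutes without pyridinium trifluoroacetate.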